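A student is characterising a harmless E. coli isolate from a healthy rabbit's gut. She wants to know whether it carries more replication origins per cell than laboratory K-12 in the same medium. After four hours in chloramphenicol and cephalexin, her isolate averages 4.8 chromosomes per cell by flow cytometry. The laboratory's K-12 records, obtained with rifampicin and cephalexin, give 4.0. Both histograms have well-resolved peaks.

Chromosomes at the end of a runout represent origins at treatment only if initiation and division cease promptly and all forks finish.

**1. Has she shown that the isolate has more origins?**

She has not. Chloramphenicol arrests translation rapidly but allows new rounds to start for longer than rifampicin does. This can add roughly a quarter, enough to explain her whole difference. With division blocked and replication complete, 4.8 is an upper bound.

**2. Why do the resolved peaks not settle the matter?**

Late rounds also finish, moving cells neatly from two chromosomes to four, or four to eight. Resolution demonstrates completion and says nothing about when initiation stopped. Extra incubation cannot undo the shift.

**3. What should she do next?**

She should give exponential cultures of both strains rifampicin (300 µg/ml) with cephalexin (36 µg/ml) for about four hours, sampling until the histograms stabilise. If the peaks are discrete, she can compare Σ n·f(n), where f(n) is the fraction with n chromosomes. Evidence for the drug difference is mixed and may not extend to her isolate, so she should also test both treatments on halves of one culture.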